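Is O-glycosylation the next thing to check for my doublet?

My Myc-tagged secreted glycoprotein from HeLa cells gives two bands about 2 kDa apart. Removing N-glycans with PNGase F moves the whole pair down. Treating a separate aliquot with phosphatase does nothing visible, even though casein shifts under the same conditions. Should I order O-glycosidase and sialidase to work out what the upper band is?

You haven't excluded phosphorylation yet. Some doublets respond to phosphatase only after their N-glycans are gone. Casein demonstrates enzyme activity, but it cannot tell you whether your protein's phosphate is reachable or its removal visible.

Prepare two identically denatured aliquots, quench the SDS with nonionic detergent, and deglycosylate both. Then give one phosphatase with its cofactors and mock-treat the other, keeping phosphatase inhibitors out. Compare adjacent lanes. Merging without loss of total signal points to phosphorylation. If two bands remain after complete digestion, O-glycans become a better bet, though resistant phosphate is still possible.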